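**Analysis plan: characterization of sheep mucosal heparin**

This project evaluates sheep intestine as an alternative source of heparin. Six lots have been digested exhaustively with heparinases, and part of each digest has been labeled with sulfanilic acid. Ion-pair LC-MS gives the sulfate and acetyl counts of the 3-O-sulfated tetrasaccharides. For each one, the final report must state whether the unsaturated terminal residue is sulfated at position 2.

**Primary test.** We will probe the position directly with Δ4,5 2-O-sulfatase. Survival in Δ4,5-glycuronidase will not count as evidence, since these tetrasaccharides frequently withstand that enzyme without having a 2-O-sulfate.

**Incubation.** Labeled digest (100 µL) will be diluted fourfold in 5 mM sodium phosphate, pH 7.0, and given 20 milliunits of sulfatase alone for 24 hours at room temperature. An enzyme-free aliquot and a known 2-O-sulfated tetrasaccharide will run alongside.

**Scoring.** A positive result requires depletion at 265 nm and matching growth of a species 79.96 Da lighter at a different retention time. That species may already be present. Unchanged peaks will be scored as probably having a free 2-OH, and partly converted peaks will be examined for coeluting isomers.

**Cross-check.** Unlabeled compounds will be compared by diode array with references of both types under identical conditions. Terminal 2-O-sulfation lowers the maximum near 232 nm by roughly 2 nm.

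**Reporting.** Assignments will remain tentative unless both tests agree. Because this approach has limited independent validation, important new structures will be verified by NMR.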